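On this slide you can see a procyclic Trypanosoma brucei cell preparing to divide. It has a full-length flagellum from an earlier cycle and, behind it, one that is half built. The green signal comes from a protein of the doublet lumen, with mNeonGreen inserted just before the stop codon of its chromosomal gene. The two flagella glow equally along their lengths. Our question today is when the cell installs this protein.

Answering "during assembly" would mistake the fusion's timing for the native protein's. A latecomer should favour the older flagellum, but a C-terminal tag can wipe out that difference and still reach the axoneme. The mechanism is untested. Perhaps the tag upsets binding, or perhaps losing the gene's own 3′ untranslated region alters expression.

So put the same fluorophore on the N terminus, keep that region intact, and compare brightness per unit length again. If the flagella still match, early installation is supported. If the old one now wins, suspect late arrival, and let antibody staining of untagged cells decide.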